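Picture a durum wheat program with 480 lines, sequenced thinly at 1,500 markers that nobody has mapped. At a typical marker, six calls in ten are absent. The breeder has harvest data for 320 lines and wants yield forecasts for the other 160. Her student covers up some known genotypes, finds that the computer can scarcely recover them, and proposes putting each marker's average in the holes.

The student has graded the wrong exam. A yield forecast draws on resemblance across all the markers, so guesses that are feeble singly may be useful collectively. And as the holes multiply, recovery gets worse while the advantage over averages tends to grow. Even a median R² near zero cannot settle this.

So make two tables, one filled with averages and one by random forest regression using genotypes alone. Withhold the same lines' yields for both, predict them, and repeat over many splits. Use the table whose forecasts track those yields better.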